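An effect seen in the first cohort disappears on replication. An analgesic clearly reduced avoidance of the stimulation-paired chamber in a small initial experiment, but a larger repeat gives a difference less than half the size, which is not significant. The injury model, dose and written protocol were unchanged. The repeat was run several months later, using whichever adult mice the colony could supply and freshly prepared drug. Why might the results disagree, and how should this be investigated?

Most likely, the first experiment overestimated the effect. Small studies reach significance mainly when chance favors them, so repeats tend to shrink. The results may not even conflict, so compare their confidence intervals and test the treatment by cohort interaction before looking for a biological explanation.

The strongest alternative is that the animals differed. Taking whichever adults were available may have changed the sex ratio or age, and both can affect avoidance and analgesic response. Females may not develop avoidance under a protocol that works in males, though how often is uncertain. That alone could halve the apparent effect in an evenly mixed cohort, as could a drug that works mainly in males. Pull the colony records and plot both experiments by sex, age and cage, treating any pattern as a lead to confirm.

Next, compare the vehicle groups within each sex, using five-minute bins because session totals can hide a failure to learn. If one sex's controls do not increasingly avoid the paired chamber, report that sex separately as inconclusive. Weaker avoidance in the repeat leaves less to reverse and points to the animals, surgery or tester. If avoidance held up but the drug also lost its usual effect on withdrawal thresholds, check the lot, salt correction, solubility and dosing interval.

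To settle it, confirm avoidance in each sex, then run one blinded, randomized experiment in age-matched mice, with vehicle and drug in both sexes and a reference analgesic. Power it for the smallest worthwhile effect, allowing extra animals if you need to test a sex interaction. If the reference works and the interval excludes a useful benefit from your drug, let the original finding go.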